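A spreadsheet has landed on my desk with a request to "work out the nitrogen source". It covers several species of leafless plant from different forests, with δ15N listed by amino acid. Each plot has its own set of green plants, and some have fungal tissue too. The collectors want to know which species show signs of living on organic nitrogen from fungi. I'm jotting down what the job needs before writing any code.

Above all, I need two separate enrichments per plant: its glutamic acid (Glu) minus the mean Glu of its green plot-mates, and the same for phenylalanine (Phe). Both must be convincingly above zero, judged by how much those neighbours differ among themselves.

Why not collapse them into a trophic position? That only works if Phe records the source. Here I should expect Phe to overshoot the fungus by perhaps 10–20‰, with Glu staying near the already high fungal value. With both elevated, their gap looks like an autotroph's, and I'd wrongly report inorganic nutrition.

Next comes plant minus fungus, where I want Phe to outstrip Glu. I don't need that ordering against the green plants. For plots lacking fungus, I can add 6.5‰ to autotroph Glu and take 0.7‰ off autotroph Phe, but that merely reuses my references, so I'll flag it.

The size of the overshoot is uncertain, and I'll check it wherever we have real fungus. I also won't rank species by dependence, since enrichment can't tell me that.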